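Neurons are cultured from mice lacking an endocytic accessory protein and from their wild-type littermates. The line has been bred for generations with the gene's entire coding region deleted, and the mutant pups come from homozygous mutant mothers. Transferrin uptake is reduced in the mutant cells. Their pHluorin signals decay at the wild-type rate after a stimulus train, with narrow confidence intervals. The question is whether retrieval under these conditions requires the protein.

Start from the signal. After stimulation, fluorescence falls as the reporter is retrieved and acidified. Scaling it as (F − baseline)/(peak − baseline) removes response size, and the initial decay slope estimates a rate R(p), where p is the fraction of protein remaining.

A requirement means that R(0) is well below R(1). Gradual depletion supplies only R(p) at some positive p, and the curve may stay flat until p is small. For clathrin, retrieval can be nearly normal at a quarter, where transferrin uptake is largely lost, yet collapse near an eighth. That situation calls for plotting both processes against measured protein. Laboratories disagree about that behavior, so check it whenever you deplete clathrin.

Here, neither the neurons nor their mothers carry the coding sequence, so there is no leftover protein and p = 0. The experiment measures R(0) directly, and no depletion series is needed.

Divide the mutant slope by the wild-type slope as usual. A ratio close to one shows that retrieval does not require this protein under the conditions tested.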